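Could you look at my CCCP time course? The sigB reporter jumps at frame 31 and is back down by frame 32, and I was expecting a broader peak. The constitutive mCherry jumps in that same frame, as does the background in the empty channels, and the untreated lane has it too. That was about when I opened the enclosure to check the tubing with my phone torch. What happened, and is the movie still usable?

That was almost certainly your torch, or room light entering the open enclosure. Cells can't brighten empty channels, and a fluorescent protein wouldn't appear and vanish within one frame. The movie should be usable.

1. Exclude frame 31 from every channel and lane, keeping the original timestamps and raw file, and note why. Treat it as missing, because stray light is often too uneven to subtract.
2. Compare frames 30 and 32 for focus, position and background, and check that tracking survives the gap. If you nudged the stage, register the images.
3. Check the untreated lane over the next 30 to 60 minutes. Blue light can activate SigB through YtvA in B. subtilis, although a brief torch exposure is unlikely to matter. If that lane stays flat, carry on.
4. Replot the background-subtracted traces without that frame, since the spike may have stretched the axis and hidden a broad, low peak. Look at single cells too, as averaging flattens unsynchronised pulses.

If there is still no response, check that the CCCP arrived, allowing for the tubing's dead volume. Growth should slow clearly. If it didn't, try fresh stock and add a tracer dye to confirm delivery. If it stopped dead, try a lower dose, because cells need energy to make the reporter. Next time, pause acquisition before opening the enclosure.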